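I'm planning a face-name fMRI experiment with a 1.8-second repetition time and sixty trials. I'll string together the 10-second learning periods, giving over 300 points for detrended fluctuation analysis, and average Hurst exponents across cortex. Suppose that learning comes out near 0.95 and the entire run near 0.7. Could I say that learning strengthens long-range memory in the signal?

Best answer: People will ask about series length, but a series of over 300 points is workable at small scales. What matters is that your points become neighbours through editing, and are then judged against an unedited record. A scaling estimate can reflect such construction, possibly because a regular cycle gets altered or only the shortest scales stay usable.

Your cycle is the face-name trial. The expected shift is upward and about as large as your supposed effect, so you could attribute to learning what another phase would show too.

So no. Spliced task BOLD generally has a higher exponent than its parent run, near that of rest cut the same way, and 10-second pieces cannot establish long-range memory. Splice recall periods identically. Collect rest, divide it into 10-second pieces, shuffle them and match the total length. Fit all three over one straight range of small scales. Drop the cortical average, which can hide large effects, and report regional differences among these series as differences in short-scale structure.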